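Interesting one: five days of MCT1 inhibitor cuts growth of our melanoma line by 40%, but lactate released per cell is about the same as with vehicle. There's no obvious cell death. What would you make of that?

My best bet is that the cells are still exporting lactate, but at a cost. With MCT1 blocked, intracellular lactate can rise until MCT4 or residual MCT1 carries the same flux, leaving release unchanged while the retained lactate or altered redox balance slows proliferation. Not every line compensates this way, so check labelled lactate uptake early and on day five. Slower transport with unchanged release would indicate that yours does. MCT1 inhibition can also restrict pyruvate export and growth without changing lactate release in cells expressing MCT4.

Alternatively, they may have adapted. A 40% deficit is less than one doubling, so an early pause could explain it all. Less likely, they normally use MCT1 to import fuel, or the drug is acting off target.

I'd repeat it with daily counts, measuring intracellular lactate and pH and the release of lactate and pyruvate at 4 hours, 24 hours and day five. Use two-hour collections in fresh medium containing drug, since dividing five days of accumulated lactate by the final count overestimates release from slower-growing cells relative to controls and could be hiding a real drop. Blot for MCT1 and MCT4 alongside.

Persistently high intracellular lactate with normal release and slow growth would support compensation at a cost, whereas an early dip in release that recovers as MCT4 rises and intracellular lactate falls suggests adaptation. If nothing shifts, try a chemically unrelated inhibitor or MCT1 knockout. A drug that still slows the knockout is acting through something else.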